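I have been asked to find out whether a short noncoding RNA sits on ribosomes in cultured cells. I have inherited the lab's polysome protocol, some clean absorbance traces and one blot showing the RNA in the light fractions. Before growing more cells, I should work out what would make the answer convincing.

Those traces only tell me the ribosomes held together. A loosely bound RNA could have dropped off, even with the usual light cross-linking. I'll try 2% formaldehyde on the cells for 10 minutes at room temperature, then break them by sonication, since fixed polysomes tolerate it. My RNA may need a different dose, so I'll run 0, 0.5, 1, 2 and 3%, scoring its share at 40S and beyond. I'll stop where retention flattens, or at the last dose that lyses well. Fatter peaks alone won't make me back down.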